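Why might a good reagent do nothing? Antibodies cannot stain a nematode larva's internal cells until its cuticle is partly digested. Strains need different digestion times, for reasons nobody knows, so a fixed treatment can leave some falsely blank.

Similarly, a dissolved insecticide may spare sap-feeding psyllids until a little detergent is included, probably because uptake through their wax is poor. Both procedures supply plenty of reagent without ensuring its entry.

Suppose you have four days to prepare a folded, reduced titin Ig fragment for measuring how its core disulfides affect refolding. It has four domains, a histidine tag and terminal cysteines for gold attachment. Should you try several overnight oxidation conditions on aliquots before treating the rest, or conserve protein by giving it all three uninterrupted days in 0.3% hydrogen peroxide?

Core residues are covered too, and generous exposure cannot guarantee a covered target's conversion. The fold, like cuticle or wax, probably obstructs entry. Three days of peroxide leaves most pairs reduced, so you would understate the disulfides' effect. Choose the aliquots, but since digestion or detergent could ruin the fold, use copper, which brings most pairs to oxidation overnight.

1. Exclude EDTA and reductants.
2. Add 1 mM CuCl₂ and 0.3% peroxide, and leave aliquots overnight at 4 °C and room temperature.
3. Free the attachment thiols with 20 mM TCEP for 30–60 minutes on ice. Buried disulfides survive.
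4. Run size exclusion, count shortened unfolding steps, and treat the remainder at the better temperature.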